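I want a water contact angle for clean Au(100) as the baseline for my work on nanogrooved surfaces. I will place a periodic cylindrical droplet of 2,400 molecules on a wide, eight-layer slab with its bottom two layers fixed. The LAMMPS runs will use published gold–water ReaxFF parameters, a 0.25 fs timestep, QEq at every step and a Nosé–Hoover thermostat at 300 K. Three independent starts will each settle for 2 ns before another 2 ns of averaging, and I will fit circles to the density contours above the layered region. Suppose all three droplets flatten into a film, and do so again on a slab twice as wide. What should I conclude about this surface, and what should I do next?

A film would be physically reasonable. Yet a plausible result can have the wrong cause. What do all my runs share that could flatten a droplet on its own? New starts and a wider slab leave the charge scheme untouched. QEq equalizes electronegativity over the entire cell and constrains only the total charge, with no penalty on how far charge moves. Gold and water could therefore become oppositely charged, and their attraction would pull the droplet flat while the cell stayed neutral.

I cannot tell how large that effect is with these parameters, so I would draw no conclusion about the surface yet. I will sum the charges on gold and water separately in a 100 ps pilot. A small transfer confined to the contact layer would be reasonable, whereas net charge throughout the water or on dry gold would indicate an artifact.

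If the charging is substantial, I will rerun with ACKS2, which restricts long-range transfer, using parameters fitted for that scheme. That result will be my baseline, whether it is a cap or a film.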